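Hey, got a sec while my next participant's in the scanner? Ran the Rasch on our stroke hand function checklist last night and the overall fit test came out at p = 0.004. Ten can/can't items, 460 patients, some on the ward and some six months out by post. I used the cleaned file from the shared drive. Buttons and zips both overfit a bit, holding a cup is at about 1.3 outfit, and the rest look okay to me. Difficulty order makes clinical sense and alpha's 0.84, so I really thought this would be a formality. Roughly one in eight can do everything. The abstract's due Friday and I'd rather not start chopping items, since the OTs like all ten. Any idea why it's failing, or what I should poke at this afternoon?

My best bet is that buttons and zips are locally dependent: they're nearly the same task, which would explain both overfitting. Next is ward and postal patients answering differently, and neither problem means chopping items.

First, spend ten minutes comparing the cleaned file with the raw one. Check that nobody appears twice, and whether blanks or "not attempted" were filled in or scored as can't. If so, restore them to missing and refit. Filling a good share of cells with the likeliest answer for that patient and item can by itself fail a sound scale while flattering alpha, because those answers are more predictable than the model expects.

Then look at the residual correlations. If buttons and zips sit more than about 0.2 above the average, add them into one 0/1/2 item and refit with the partial credit model. The form keeps all ten questions, though reliability may dip a little.

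After that, test for differential item functioning between ward and post, watching the cup especially. At six months people may be using their good hand or an adapted mug, and they're rating themselves. If an item shifts by about 0.5 logits or more and the difference is clear of its error, give it a separate difficulty in each group. You won't be able to separate recovery stage from postal reporting, so just call it setting.

If neither explains it, plot observed against expected proportions for those three items. You may simply have slightly unequal discrimination, which 460 patients can be enough to detect, and 1.3 is only borderline. A few able patients saying can't to an easy item can inflate outfit, so check those cup responses for entry errors. Compare person estimates with and without the cup, and if they barely move, keep it.

The one in eight at ceiling limits measurement of mild impairment but isn't causing the failure, and alpha doesn't test fit. For Friday, report the original test, what you found and the fit after any adjustment. If it's still significant, "acceptable item fit with some overall misfit" is a reasonable abstract result.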